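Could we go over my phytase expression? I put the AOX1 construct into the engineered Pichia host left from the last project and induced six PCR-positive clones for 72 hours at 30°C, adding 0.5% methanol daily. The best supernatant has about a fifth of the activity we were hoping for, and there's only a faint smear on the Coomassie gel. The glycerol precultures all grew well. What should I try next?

First find out exactly what was engineered in that host. Good glycerol growth says nothing about methanol induction, and an AOX1 deletion or altered regulator could call for quite different feeding. Check the records and compare it with X-33 on minimal methanol, supplementing any auxotrophy. If it is MutS, try inducing for five to six days. If its regulation is altered or its history is unclear, move the construct into X-33 or GS115, as your marker allows.

Meanwhile, treat concentrated supernatant with Endo H and rerun the gel. Phytases are often heavily glycosylated, so that smear may collapse into a respectable band. Desalt before assaying too, because phosphate from the medium interferes with phosphate release assays.

If the host checks out, improve the induction. Use 25 mL in a 250 mL baffled flask at 250 rpm, feed a Mut+ strain 0.5% methanol twice daily, and compare 30°C with 22 to 25°C. Sample supernatant and pellet daily. Activity that peaks and falls suggests proteolysis, so add 1% casamino acids and harvest earlier. Enzyme retained in the cells calls for cooler induction or another signal peptide.

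Low levels in both fractions would send me to screen 30 to 50 more clones, on higher antibiotic if your marker permits, since six could easily all be single copy.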